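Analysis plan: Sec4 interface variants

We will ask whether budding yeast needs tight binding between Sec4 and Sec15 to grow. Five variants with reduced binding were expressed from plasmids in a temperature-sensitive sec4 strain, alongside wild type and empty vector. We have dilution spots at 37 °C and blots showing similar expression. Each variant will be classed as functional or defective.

Classification will wait until the same plasmids have been shuffled into a sec4 deletion strain. Heat-inactivated Sec4 may linger on Sec15 and exclude weak binders, making them look defective despite equal expression. We will confirm its absence with a blot that distinguishes it from plasmid products, then compare both hosts at 37 °C. Recovery confined to weak binders will suggest competition, while persistent defects will be assigned to the variant. Good growers will be retested too, since resident copies of self-assembling proteins can conceal defects. Published experience is mixed, so this comparison must establish whether Sec4 is affected.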